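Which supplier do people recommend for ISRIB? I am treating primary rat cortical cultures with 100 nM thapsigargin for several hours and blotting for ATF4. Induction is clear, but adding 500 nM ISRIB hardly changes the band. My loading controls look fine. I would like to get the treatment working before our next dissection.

Your current batch may be fine. Under those conditions, neurons can hold on to nearly all their ATF4 while ISRIB relieves part of the translational shutdown. The disappearing band is what you would expect from HEK293 cells. This neuronal behavior is unexplained, lightly documented, and not seen by everyone, so test it before ordering.

First, give HEK293 cells the same treatment. Loss of ATF4 there clears your stock.

Next, compare neurons given vehicle, thapsigargin, thapsigargin plus ISRIB, and thapsigargin plus 2 µM GSK2606414. Unlike ISRIB, that PERK inhibitor should strongly reduce the band.

Most importantly, measure translation. Five hours in, supply 50 µM homopropargylglycine in methionine-free medium for 30 minutes, then visualize incorporation in individual neurons by click chemistry. Keep a cycloheximide control. Also stain for ATF4 and MAP2 around 6 and 24 hours, since glia can lose ATF4 while adjacent neurons retain it.

Work out (stress alone − stress plus drug)/(stress alone − vehicle) for each measurement. Some translation recovery with little ATF4 reversal means ISRIB is working selectively. Persistent CHOP and heme oxygenase 1 would support that interpretation.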